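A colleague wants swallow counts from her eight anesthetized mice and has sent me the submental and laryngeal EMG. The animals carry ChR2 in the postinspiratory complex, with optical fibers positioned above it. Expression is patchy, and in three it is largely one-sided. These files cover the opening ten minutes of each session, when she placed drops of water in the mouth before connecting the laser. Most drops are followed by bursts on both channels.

The natural first move is to find the paired bursts after each drop and count them as swallows. Is there any reason I shouldn't?

The three lopsided animals make me pause. When light drives a small, unevenly distributed set of these neurons, both muscle groups may fire without a coordinated swallow. The laryngeal peak comes first, and the activity fits inside the pulse and lengthens along with it. That account is still tentative, but in stimulation trials I would keep a separate class for such events.

These files, though, were recorded before the laser was connected. The trouble depends on partial recruitment by light, and there was no light. Water reaches the swallow generator through the ordinary sensory route, however many cells happen to carry ChR2.

So the simple count stands. I'll rectify and smooth both channels, mark the paired bursts following each drop, and look over the traces for movement artifacts as I always do. She'll get swallows per drop for each mouse, with all eight analyzed together.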